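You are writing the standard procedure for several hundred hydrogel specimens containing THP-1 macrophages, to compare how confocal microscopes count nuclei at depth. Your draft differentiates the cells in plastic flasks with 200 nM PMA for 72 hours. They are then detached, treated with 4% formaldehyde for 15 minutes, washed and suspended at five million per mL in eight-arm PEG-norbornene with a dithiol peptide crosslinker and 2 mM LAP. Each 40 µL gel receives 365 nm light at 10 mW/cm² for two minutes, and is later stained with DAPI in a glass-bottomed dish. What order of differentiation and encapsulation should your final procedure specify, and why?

What matters in these specimens is that a fall in nuclear counts with depth comes from the microscope, so the order should be judged by whether it could produce that fall by itself. With living macrophages, you would weigh detachment injury, radical exposure and altered behaviour in the gel. Your cells, however, are fixed before they meet the precursor. They need only keep intact, stainable nuclei, and losses during detachment come before you set the final concentration.

Could curing dim those nuclei? The dose is a modest 1.2 J/cm², and DAPI is added afterwards, so it cannot be bleached by that exposure. At 2 mM, LAP absorbs only about a tenth of the light across a millimetre, making a serious curing gradient unlikely. Poor stain penetration could also imitate optical loss, but DAPI is small relative to the gel mesh and enters fixed cells, so ordinary staining to equilibrium should serve.

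The other candidate is a real unevenness in cell number. Five million per mL gives 200,000 cells per gel and roughly one per 60 µm cube, which leaves most nuclei well separated. Thiol-norbornene gels typically set within seconds under this illumination, leaving little time for settling during the cure. Cells can settle while the precursor waits, though, and across several hundred castings that is a risk to both density and depth distribution.

Differentiating inside the gel would improve none of this. It would let division, clustering and death change the count after you had set it.

Keep your order: differentiate in flasks, detach, fix, wash, encapsulate, then stain. I am confident in it because fixed cells give you stable nuclei at a known density, with no viability to protect. Specify that the suspension is gently remixed just before dispensing and each gel is cured immediately.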